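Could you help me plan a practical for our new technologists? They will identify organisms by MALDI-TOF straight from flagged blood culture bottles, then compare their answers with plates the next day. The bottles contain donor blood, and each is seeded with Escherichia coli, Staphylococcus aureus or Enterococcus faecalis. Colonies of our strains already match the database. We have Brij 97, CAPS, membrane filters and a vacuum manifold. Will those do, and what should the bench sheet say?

Yes, the standard preparation suits your practical. It becomes a problem with organisms such as Cutibacterium acnes and Neisseria meningitidis, which reportedly break open in the alkaline detergent and are lost at the filter. Your bottles contain only three known species, all of which perform well in this buffer, so you have no reason to develop a gentler procedure.

Put these steps on the bench sheet.

1. Subculture each flagged bottle before adding any reagent, following your normal biosafety rules.
2. Combine 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7.
3. Pipette up and down twenty times, then leave the tube for two minutes at room temperature.
4. Filter the mixture and wash the retained material three times.
5. Transfer that material to two target spots, making sure that each has a visible film.
6. Add 0.5 µL of formic acid to each spot and let it dry. Overlay with 1 µL of matrix, dry again and acquire the spectra.
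7. Identify the colonies the next day and record agreement separately for each species.

Expect an occasional miss, since direct preparations succeed somewhat less often than colonies do. Have the trainees look at the spot first. A nearly bare position points to poor transfer and should be prepared again with more material. Then have them look at the spectrum. Peaks near 15, 7.5 and 3.7 kDa come from haemoglobin and call for more thorough washing.

Performance is not uniform across laboratories, so use the comparison in step 7 to confirm it on your own bench. If you add another organism in a later session, try it in a seeded bottle first, whatever its Gram reaction. For the present three, go ahead as planned.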